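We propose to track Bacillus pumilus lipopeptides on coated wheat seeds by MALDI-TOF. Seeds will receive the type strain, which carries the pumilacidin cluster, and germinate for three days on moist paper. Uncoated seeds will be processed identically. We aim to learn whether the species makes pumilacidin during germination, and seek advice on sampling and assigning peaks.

Review: Seed compounds mimicking bacterial peaks are the obvious concern, but the uncoated controls address it. I am more concerned that one standard stock is assumed to possess the activity under study. If it doesn't, every condition tested looks unfavourable. An antiviral can similarly appear useless in mice lacking interferon receptors, possibly because it needs the pathway they have lost.

Here germination would be wrongly judged not to support production. This type strain gives no detectable pumilacidin on laboratory media, for undetermined reasons, and I suspect the same on seeds.

Bacillus type strains can lack their signature lipopeptide even with the genes present. Coat a parallel batch with a demonstrated producer, and first profile both strains on LB agar. Extract the seed-borne cells with 50% acetonitrile and 0.1% trifluoroacetic acid, because in culture pumilacidins stay mostly with cells while supernatants commonly show bacillibactin. Assign the ladder around m/z 1050–1150 only where fragmentation supports it in that strain.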